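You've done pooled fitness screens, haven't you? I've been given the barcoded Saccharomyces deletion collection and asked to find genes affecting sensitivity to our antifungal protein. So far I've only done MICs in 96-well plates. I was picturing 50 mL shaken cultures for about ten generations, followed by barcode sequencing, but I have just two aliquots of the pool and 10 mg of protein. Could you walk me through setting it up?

I'd scale down and pilot the dose first, because protein is your limiting reagent. At 50 µg/mL, one 50 mL flask uses a quarter of your supply. Cultures of 2 to 5 mL are enough, provided you carry at least 300 cells per strain through every transfer, or about 1.5 million cells for 5,000 strains.

Check which pool you have. Haploid or homozygous deletions suit a general sensitivity screen, while heterozygotes also cover essential genes but usually need about 20 generations. Expand one aliquot for just a few generations in YPD, freeze single-use stocks in 15% glycerol at -80 °C, and leave the other untouched.

Titrate the protein against the parent strain in the exact screening format, since plate MICs transfer poorly. In shaken mould cultures, an antifungal protein added at inoculation can stop growth at a small fraction of its static MIC. Yeast may not behave that way, but low doses cost little protein, so run twofold steps from the MIC down to about MIC/1,000, plus an untreated control. Aim for a 10 to 20% reduction in growth rate. Salts and rich medium blunt many cationic antifungal proteins, so start with your MIC medium, supplemented for the strain's auxotrophies. Allow about 2 mg for pilots.

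For the screen, let the pool recover for a few hours and freeze a time-zero pellet. Inoculate three treated and three buffer-only 3 mL cultures at OD600 0.05 and shake at 30 °C. After five doublings, around OD 1.6, dilute back to 0.05 with fresh medium and protein, and repeat. Use smaller, more frequent dilutions if your medium saturates early. Harvest at matched generations rather than matched times. At 50 µg/mL, this takes about 1 mg, leaving room for a stronger dose, which is better for finding resistant mutants.

Extract genomic DNA, amplify uptags and downtags separately with indexed primers, using about 100 ng of template and 20 to 25 cycles, and aim for 2 to 5 million reads per sample. Drop strains scarcely present at time zero, then compare treated with untreated counts in edgeR or DESeq2.

Save 2 mg for retesting hits individually, and confirm the best by complementation, as secondary mutations are common in this collection.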